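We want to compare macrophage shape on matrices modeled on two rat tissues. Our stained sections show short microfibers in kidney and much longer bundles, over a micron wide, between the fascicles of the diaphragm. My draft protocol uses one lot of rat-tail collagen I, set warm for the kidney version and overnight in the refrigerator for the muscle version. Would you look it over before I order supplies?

I would set both at 37 °C and control fiber size by crowding with polyethylene glycol (PEG). Your refrigerated gel will probably undershoot the muscle bundles, while plain warm collagen gives the finest network, closer to marrow than kidney.

Order 8 kDa PEG for long, thick muscle-type bundles and 1000 kDa PEG for kidney-type microfibers. Use each at 100% fractional volume occupancy. The larger polymer makes the smaller fibers, for which higher viscosity is one possible explanation.

At this occupancy, the final mg/mL equals M / (2.52 × R³), using each polymer's molar mass in g/mol and hydrodynamic radius in nm. Taking 2.5 nm for 8 kDa gives around 200 mg/mL. Make each stock twice as concentrated in PBS, dilute it with an equal volume of pH 7.5 collagen at 2.25 mg/mL, gel for one hour and wash in PBS twice.

Because radii are uncertain and the evidence comes from a single group, try several doses and compare reflectance images against your sections with shared ridge-detection settings. Record stiffness too, as the bundled gel will probably be considerably stiffer, which could itself alter macrophage shape.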